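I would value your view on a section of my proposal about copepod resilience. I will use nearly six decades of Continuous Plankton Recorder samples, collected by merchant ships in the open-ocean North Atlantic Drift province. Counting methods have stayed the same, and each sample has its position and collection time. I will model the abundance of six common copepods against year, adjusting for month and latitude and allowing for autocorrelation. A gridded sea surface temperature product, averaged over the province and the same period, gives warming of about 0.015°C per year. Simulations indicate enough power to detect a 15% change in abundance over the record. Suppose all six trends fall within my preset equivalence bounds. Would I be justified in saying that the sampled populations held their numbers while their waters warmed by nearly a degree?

The abundance half of your sentence has good support. Constant counting methods limit drift in the measurements, month adjustment handles uneven seasonal coverage, and allowing for autocorrelation keeps the intervals honest. Provided the whole confidence intervals lie within your bounds, you would have positive evidence of little change. The arithmetic also works, since 0.015°C a year for nearly sixty years is about 0.9°C.

But is that the warming of the water these copepods came from? Your temperature figure averages the whole province, whereas the animals were caught along shipping routes, which cover it unevenly and change over decades. The North Atlantic has not warmed uniformly, and parts toward the subpolar gyre have warmed little or even cooled. Fixed routes could therefore have a different trend from the province. Shifting routes could add to the mismatch, because later tows through cooler water would offset some of the regional rise. Adjusting abundance for latitude does not correct a temperature series calculated separately, and it leaves movement from east to west untouched.

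Suppose the sampled water warmed by only 0.2°C. All six trends could be flat simply because the animals you counted met little change, and you would be crediting them with tolerating an exposure more than four times as large. Your power simulations would not reveal this, since they concern only abundance. I cannot tell from your description whether the mismatch is large, or even its direction, but the claim of resilience depends on it and you already hold the information to find out.

I would not write that sentence yet. Extract the gridded temperature at each sample's position and date, and estimate its trend with the same structure as the abundance model. Add longitude to both models, and time of day to the abundance model, since vertical migration changes what a shallow tow catches. Then quote the warming from those matched temperatures. If it remains near a degree and equivalence still holds, your statement is justified. Otherwise, report the abundance trends alongside whatever warming the samples actually experienced.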